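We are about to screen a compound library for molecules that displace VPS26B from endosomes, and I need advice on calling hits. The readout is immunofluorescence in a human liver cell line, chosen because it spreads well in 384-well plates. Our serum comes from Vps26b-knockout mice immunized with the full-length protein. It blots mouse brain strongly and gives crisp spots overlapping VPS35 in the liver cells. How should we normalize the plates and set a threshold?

The standard approach is to normalize spot intensity to vehicle wells and select outliers, but that assumes the spots are VPS26B. Its paralog VPS26A also binds VPS35 on endosomes, and knockout mice can make antibodies against a paralog despite expressing it themselves. If your line has little VPS26B, you could run a highly reproducible screen on VPS26A.

Measure both proteins in the screening line first, because mouse brain cannot establish expression in human liver cells. Run 25 µg of lysate beside brain, with purified standards starting at 2–8 ng on each blot. Confirm band identities by depleting each protein in cells that express both.

Then stain control, VPS26B-depleted and VPS26A-depleted wells under screening conditions, verifying each depletion. Spots that survive removal of VPS26B and disappear with VPS26A come from the paralog. In that case, adsorb the serum against purified VPS26A and validate it again. Change lines if VPS26B is undetectable.

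Once the assay passes, scale each plate between vehicle and VPS26B-depleted wells, and retest compounds falling three robust standard deviations below vehicle.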